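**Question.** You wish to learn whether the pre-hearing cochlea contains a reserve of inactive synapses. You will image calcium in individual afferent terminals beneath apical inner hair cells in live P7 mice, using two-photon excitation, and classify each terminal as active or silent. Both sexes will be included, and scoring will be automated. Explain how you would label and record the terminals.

**Model answer.** This design treats a failure to detect something as evidence of its absence. That is unsafe for any small, faint source, because weak events sink into noise and leave the same trace as true silence.

A poorly labelled terminal would therefore join the supposed reserve. Neonatal AAV9-syn-jGCaMP8f reveals only about a tenth as many transients here as transgenic GCaMP6, probably because expression is low, so it could create the very population being sought.

I would use Snap25-GCaMP6s mice, since adequate expression counts for more than a newer sensor. I would record pillar and modiolar terminals for at least five minutes per field. Because transgenics may also miss events, I would check whether the silent terminals are simply the dimmest or noisiest, then report the active fraction among visible terminals together with the recording duration.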